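A protein can be correctly made and correctly addressed and still never arrive. Today's reading gave an example from isolated leaf cells. Kept dark overnight, they can import a membrane protein into the chloroplast but leave it adrift there, probably because the final insertion needs a proton gradient generated by light. So an address only works if the cell can act on it.

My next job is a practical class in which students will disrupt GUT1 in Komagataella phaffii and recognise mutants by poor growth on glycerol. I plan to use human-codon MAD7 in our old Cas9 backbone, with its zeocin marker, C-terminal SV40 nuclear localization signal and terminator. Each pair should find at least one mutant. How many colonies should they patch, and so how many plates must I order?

My only assurance of arrival is also an address. MAD7 corresponds to the leaf protein, the nucleus to its membrane, and the cytoplasm to the place where it might stall. Students would see colony after colony thriving on glycerol and conclude that MAD7 hardly cuts. The leaf cells need different conditions, whereas the known remedy here is a different construct.

I couldn't have deduced which one. With human-codon MAD7 in this yeast, SV40 tends to give a few percent disruption and the host's Set7 signal around 60%, though whether it improves import or avoids a toxic nuclear excess is unknown. The evidence is limited, and results vary widely with coding sequence. Host optimization can leave few transformants and no edits, so I won't count on that.

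Before term, I'll cross both signals with three human-codon genes, count transformants and patch 40–70 from each. The winner's rate will set the order. For a 95% chance of a mutant, each pair needs four colonies at 60%, fourteen at 20%, or 74 at 4%.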